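## Free plasmid hides under the particle peak

When you measure unencapsulated DNA in lipid nanoparticles (LNPs) by capillary electrophoresis, you might expect conditions that resolve free mRNA to resolve free plasmid too. In bare silica at normal polarity (+10 kV) with 0.6 psi, free mRNA gives its own signal beside SYBR Green-stained DNA-LNPs, but free plasmid co-migrates with the main particle peak. Both this overlap and the fix below rest on unquantified traces with a single plasmid.

DNA and these particles have similar electrophoretic mobilities, and the voltage-to-pressure ratio changes their profiles. The likely reason for the overlap is that the two occupy different streamlines in the pressure-driven flow and end up travelling at similar speeds.

## Reverse the polarity for plasmid

Suppress electroosmotic flow with a dynamic neutral coating and run at −10 kV with 0.6 psi. Free DNA comes out first, distinctly separated from the particles, although you lose resolution among LNP subpopulations and DNA variants.

This holds for a roughly 3 kb plasmid with ALC-0315 particles in a 50 µm capillary (40 cm long, 30 cm to the fluorescence detector), using 25 mM Tris at pH 8.0 with 1:10,000 SYBR Green. Stain samples with 10% v/v of 1:100 SYBR Green. Whether the separation extends to other plasmid sizes, lipids, buffers or coatings isn't established.

Normal polarity remains the choice for profiling LNP subpopulations. It is also a reasonable starting point for free mRNA, but separation from mRNA-loaded particles isn't established, so check that with an mRNA spike.

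## Confirm the early peak before quantifying it

To identify the peak, start by spiking one aliquot with plasmid and disrupting another with propanol (10–50% v/v, 10 minutes at room temperature). The assignment is working if both increase the early, separate peak where plasmid alone runs. This locates free DNA but does not exclude DNA–lipid complexes in the same peak.

Fluorescence rises when particles are disrupted, and intact formulations with similar total DNA give different signal areas. Do not read the early peak's share of the total area as percent free DNA.

The method's quantitative accuracy isn't established, so check your own formulation first. Run free plasmid, intact LNPs and LNPs with two known plasmid spikes in both modes, looking for a separate peak that grows by the expected amount.

If a mode passes, use it, and first try calculating percent free DNA from intact and fully disrupted aliquots, each calibrated against matrix-matched standards. If neither passes, adjust the voltage-to-pressure ratio and recheck, or use an independent assay before reporting a percentage.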